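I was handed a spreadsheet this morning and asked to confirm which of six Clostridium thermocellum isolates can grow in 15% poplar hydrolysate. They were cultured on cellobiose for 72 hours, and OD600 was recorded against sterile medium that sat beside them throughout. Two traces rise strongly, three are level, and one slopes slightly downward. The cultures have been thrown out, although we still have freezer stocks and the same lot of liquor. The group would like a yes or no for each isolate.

An OD change in this medium equals turbidity gained minus background color lost. C. thermocellum, tolerant or wild type, can remove enough color from poplar hydrolysate to fall below a sterile blank incubated beside it. My two strong risers therefore grew, but the level traces could hide modest growth, and the falling one need not indicate lysis.

For those four I will write, "There was no net OD600 increase, and growth is unresolved because cells may decolorize the medium." I cannot claim that they grew, either. The usual amount of fading is poorly known, though reading our sterile medium against water will give me its ceiling.

To get an answer, I must regrow them, including hydrolysate-free controls to check the inocula. At time zero and each later sampling, I will measure the suspension against water, pellet the cells, and immediately measure that sample's supernatant under identical conditions. The first value minus the second is the cells' contribution. An increase larger than replicate scatter earns a yes. Anything doubtful gets a washed-pellet protein assay before I write no for that incubation period.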